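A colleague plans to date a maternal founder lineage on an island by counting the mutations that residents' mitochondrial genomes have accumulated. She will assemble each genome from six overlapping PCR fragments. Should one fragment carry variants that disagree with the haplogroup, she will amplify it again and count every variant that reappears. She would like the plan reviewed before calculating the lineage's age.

The repeat cannot establish that those genomes belong in the calculation. Although a discordant fragment is usually the mistake, it can be the resident's only authentic fragment, with five others from different DNA. Its variants would reappear, and she would count differences between lineages as new mutations, inflating the age. She should go back to stock DNA, include a blank, and sequence both the whole discordant fragment and a lineage-defining stretch elsewhere. Wherever the new reads contradict the other five fragments, she should resequence the entire genome before counting anything.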